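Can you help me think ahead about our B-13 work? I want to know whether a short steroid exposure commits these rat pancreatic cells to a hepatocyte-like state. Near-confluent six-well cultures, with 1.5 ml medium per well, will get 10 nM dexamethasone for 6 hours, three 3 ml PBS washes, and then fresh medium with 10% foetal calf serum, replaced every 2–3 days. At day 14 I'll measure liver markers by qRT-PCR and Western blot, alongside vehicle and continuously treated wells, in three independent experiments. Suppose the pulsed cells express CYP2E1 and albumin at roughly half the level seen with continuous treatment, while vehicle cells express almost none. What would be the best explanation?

I first wonder whether the pulse really ends at six hours, since dexamethasone works at low nanomolar concentrations. Each well receives 15 pmol. If roughly 50 µl remains after each aspiration, three 3 ml washes dilute the free steroid more than 100,000-fold. Cells will retain some, but a million cells with tens of thousands of receptors each hold only about 0.1 pmol. Even allowing a similar amount in membranes, complete release into fresh medium gives roughly 0.1 nM, well below the few nanomolar needed for half occupancy. Each feed reduces that further, so I can't see carryover sustaining half the full response for two weeks.

Next I consider glucocorticoid in the serum. The vehicle wells receive the same serum and stay almost negative, so it isn't sufficient to drive conversion, although it could help maintain it. Could the markers simply be left over from a brief induction? Six hours' worth of transcripts should have decayed long before day 14, and albumin is secreted, so substantial RNA and protein at that point imply continuing expression.

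My best explanation is therefore that the pulse triggered a lasting switch towards a hepatocyte-like state that no longer needs added dexamethasone, plausibly through C/EBPβ and stable chromatin changes. The half-level signal could mean that only some cells committed, with unconverted cells continuing to divide, or that most converted but express less without ongoing steroid. I would stain for albumin and CYP2E1 alongside amylase to distinguish these.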